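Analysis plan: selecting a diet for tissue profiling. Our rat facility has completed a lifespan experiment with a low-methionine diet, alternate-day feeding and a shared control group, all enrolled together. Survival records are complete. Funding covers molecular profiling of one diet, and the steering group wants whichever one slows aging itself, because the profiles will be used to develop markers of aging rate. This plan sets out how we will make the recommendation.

We will commit the profiling budget on that criterion only after an independent cohort has been followed. Choosing the diet with the most significant Gompertz slope change could build the marker program on a peculiarity of one intake. Slope and baseline compensate for each other, and their shares of a benefit can swing between cohorts even when the hazard ratio repeats. Our present intervals omit that variation.

1. The interim report will give Kaplan–Meier curves and Cox hazard ratios.
2. We will enroll new rats, with their own controls, and bank tissue from satellite animals on both diets.
3. In each cohort separately, we will fit h(t) = a·exp(bt) from diet onset, letting both parameters depend on diet.
4. We will compare diet-minus-control slopes using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and repeat this for log baseline effects.
5. A diet will qualify only if its slope reduction recurs at a similar size. A small z with wide intervals will be inconclusive.

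If the decision cannot wait, we will choose on survival benefit and describe the profiles as markers of dietary response.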